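A drop of oil prepares the tiny hole across which an artificial membrane is formed. Pure lipid seals well when that oil contains silicone, but a lipid-polymer blend can leak, possibly because the residue disturbs its packing. The blend looks inferior under a recipe inherited from its rival.

In walking research, one time window is often used to measure how strides diverge. Vertical force finishes diverging well before forward pressure position does, so a window fitted to one distorts the other. Both procedures apply a uniform setting to things with different needs.

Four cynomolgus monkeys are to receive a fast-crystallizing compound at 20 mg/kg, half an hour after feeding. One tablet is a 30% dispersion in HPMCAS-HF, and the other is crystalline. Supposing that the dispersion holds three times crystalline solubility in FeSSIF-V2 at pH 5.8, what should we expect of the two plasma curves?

Read the two tablets as the membranes or signals, and pH 5.8 as the oil or window. This time the polymer is the favoured party. Its good release can vanish at pH 5.0–5.5, which lies within the fed monkey's reported intestinal range. The dispersion's lead may therefore shrink or disappear, and its peak may come many hours late. The probable reason is that the drug crystallizes in the wet, undissolved matrix, though the animal evidence is thin.

Since we cannot choose the gut's pH as we would an oil, the forecast has to cover it all. Test both tablets at pH 5.0, 5.5, 5.8 and 6.0 for five hours at 75 rpm, and examine what remains by diffraction. If the dispersion stays near crystalline solubility in the acidic media and leaves crystals, predict lower, much later exposure, and sample to 48 hours.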